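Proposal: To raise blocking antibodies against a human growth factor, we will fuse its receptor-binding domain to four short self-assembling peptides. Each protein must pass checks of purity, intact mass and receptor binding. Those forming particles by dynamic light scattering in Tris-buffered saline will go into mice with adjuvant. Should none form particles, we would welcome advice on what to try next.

Review: The natural worry would be that the peptides had been clipped off, but the intact mass check covers that. My concern is that one indirect measurement can eliminate every candidate before any is tried at its job. A requirement modelled on the most conspicuous successes tends to exclude those that work more subtly. Pharmacologists meet this when they accept a drug binding site only if excess drug blocks its labelling by a reactive analogue. Real sites for weak drugs can fail, possibly because the analogue binds more tightly.

Here the requirement favours assemblies that survive in dilute buffer. Weaker ones might form only in crowded tissue, though this is unproven, and the applicants could abandon a useful immunogen.

A fusion can look monomeric both by dynamic light scattering and by size exclusion with multi-angle light scattering, yet substantially outperform unfused antigen. The evidence is narrow, but it justifies testing the existing proteins before redesigning them. Keep all that are pure, soluble, available in quantity and able to bind receptor. Slightly slower dissociation from immobilised receptor may help set priorities, although its absence should exclude nothing. Then immunise alongside unfused antigen with identical domain boundaries, dose and adjuvant, and choose by titre and blocking activity.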